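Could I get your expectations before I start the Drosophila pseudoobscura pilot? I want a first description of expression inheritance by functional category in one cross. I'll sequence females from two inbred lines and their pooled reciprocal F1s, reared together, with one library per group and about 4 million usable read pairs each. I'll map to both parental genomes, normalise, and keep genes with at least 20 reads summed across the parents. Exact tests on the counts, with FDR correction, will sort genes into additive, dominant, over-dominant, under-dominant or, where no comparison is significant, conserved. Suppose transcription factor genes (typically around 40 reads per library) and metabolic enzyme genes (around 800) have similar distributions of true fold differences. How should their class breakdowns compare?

With similar true fold differences, you'd expect similar breakdowns. But "conserved" here just means nothing reached significance, so does a twentyfold gap in counts matter? Counting noise on a ratio between libraries is roughly 22% at 40 reads and 5% at 800. After FDR correction, that means needing roughly twofold differences for transcription factors, against about 15% for enzymes. Many real differences will lie between those limits, and your 20-read filter won't help. You could thin the enzyme counts to match before comparing, and add replicates later. As planned, transcription factors will look much more conserved, with enzymes filling more of the other classes, purely through statistical power.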